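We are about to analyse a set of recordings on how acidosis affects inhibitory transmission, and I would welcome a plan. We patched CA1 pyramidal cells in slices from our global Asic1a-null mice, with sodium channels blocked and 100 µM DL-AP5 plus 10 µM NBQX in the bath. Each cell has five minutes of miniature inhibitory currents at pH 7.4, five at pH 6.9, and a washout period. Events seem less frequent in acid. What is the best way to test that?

Treat each cell as its own control, and use the recordings as they are.

In a wild-type slice at pH 6.9, I would have suggested 50 µM D-AP5, since the L half of the racemate boosts ASIC1a activity and could exaggerate that channel's contribution. Your mice lack the channel in both the recorded cells and their inputs. There is consequently no reason on that account to change antagonist or add an ASIC1a inhibitor.

Choose equal stretches of recording after the bath has equilibrated in each condition. Detect events with one template and threshold, with the condition labels hidden, and exclude cells whose series resistance drifted by more than about 20%. For every cell, calculate frequency in acid divided by frequency at baseline, then test the log ratios against zero while accounting for cells from the same mouse.

Examine amplitudes and noise too, because smaller events can slip below threshold and resemble a frequency drop. A decrease that survives this check and reverses on washout can be reported as an effect of acidification in this line.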